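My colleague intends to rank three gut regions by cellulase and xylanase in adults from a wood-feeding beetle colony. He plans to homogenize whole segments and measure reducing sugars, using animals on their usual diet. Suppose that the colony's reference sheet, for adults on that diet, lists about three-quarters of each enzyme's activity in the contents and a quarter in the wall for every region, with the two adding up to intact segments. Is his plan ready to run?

Yes, it is. Whole segments give a misleading order when the proportion of activity in the contents differs substantially between regions. That happens in adult *Odontotaenius disjunctus* on oak, where the midgut wins as an intact segment but leaves most of its activity with the wall, so that the combined hindgut wins on contents.

His colony has the same proportion throughout, for the life stage and diet he will use. Multiplying every total by three-quarters cannot alter their order, whatever the enzymes on the wall are doing. Opening each segment would add labor without changing his answer.

He can proceed as follows.

1. Weigh the beetles for each replicate, so that activity can be expressed per gram.
2. Dissect the three regions at consistent landmarks, taking care that nothing leaks from the cut ends.
3. Homogenize each whole segment in a recorded volume of cold buffer at that region's pH in his species.
4. Sonicate, centrifuge at 20,000 × g for 10 minutes at 4°C, and set the supernatant aside.
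5. Rinse the pellet three times with 100 µL of protease inhibitor solution. Extract it with 100 µL of CelLytic B on ice for 10 minutes and give it a short spin. This recovers enzyme that may be held on wood particles.
6. Mix 30 µL of each extract with 200 µL of either 2% microcrystalline cellulose or 0.025% corn xylan at the matching pH. Incubate at 37°C for 1 hour and read reducing sugars against extract and substrate blanks.
7. Scale each reading to its extract's full volume, add the two extracts, and divide by beetle mass.

The resulting figures describe each region's enzyme capacity, and their order will also represent the contents. I approve the plan with whole segments.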